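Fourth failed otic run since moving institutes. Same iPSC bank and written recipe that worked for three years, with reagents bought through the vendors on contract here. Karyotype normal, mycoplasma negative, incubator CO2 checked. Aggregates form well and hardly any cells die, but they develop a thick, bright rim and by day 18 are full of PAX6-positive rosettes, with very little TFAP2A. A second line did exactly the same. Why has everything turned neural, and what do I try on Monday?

My best bet is that your new BMP4 is delivering less activity at the same nominal dose. With TGF-beta inhibited, ectoderm turns neural unless it gets enough BMP, and a thick, bright rim with PAX6 rosettes and little TFAP2A is just what that looks like. Two lines failing identically points to something they share.

In order of likelihood, I'd consider these causes:

1. The BMP4 is less potent or was lost in handling. Products and lots can differ severalfold or more, and the protein dissolves poorly at neutral pH and sticks to plastic. Reconstitute a fresh vial as its datasheet directs, often in 4 mM HCl with 0.1% BSA, and freeze single-use aliquots in low-binding tubes at minus 80.
2. The medium has shifted the dose you need. Different albumin, serum replacement or Matrigel can change background BMP activity. Retitrating usually compensates, but compare the formulations with your old orders.
3. BMP inhibition is too strong or too early. Check the LDN stock calculation and the day it goes in. This is only plausible if the aggregates look right until then.

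On Monday, set up one line with fresh BMP4 at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/ml, with about ten aggregates each and your usual cell number. Add your current aliquots at the usual dose and, if your old lab can send some, their BMP4.

You needn't wait until day 18. Image on day 3, before the aggregates get too dense, and average the rim's thickness at three points on each. More BMP4 makes it thinner. Aim for about 36 µm, roughly 30 to 42, if you use 3,500-cell aggregates in E6 with Matrigel, SB431542 and FGF2. That target may not hold in every lab or format, so keep neighbouring doses and stain around day 6 for TFAP2A, E-cadherin and PAX6. Carry forward those giving a continuous TFAP2A and E-cadherin positive layer, remembering that excess BMP favours epidermis. Confirm PAX8 around day 12 and SOX2 and SOX10 positive vesicles around day 21.

If only the old aliquots fail, blame storage or preparation. If higher doses rescue it, adopt the best, reserve that lot and use its day 3 thickness to calibrate the next. If nothing does, borrow your old lab's complete reagent set and swap yours back in by groups.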